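"The enzyme never reached the neurons." You might well say that on staining a mouse brain one day after injecting β-galactosidase into its ventricles, because the activity lies mostly around blood vessels. You would be speaking too soon. Hippocampal neurons stain at two days, possibly because the enzyme travels slowly through tissue.

Now take frog oocytes injected with RNA for the ion channel polycystin-2. After the customary two or three days they show no detectable channel current. Give them a week and it appears, perhaps as protein gathers at the surface. In each case, a timetable taken from something quicker turns a delay into an apparent failure.

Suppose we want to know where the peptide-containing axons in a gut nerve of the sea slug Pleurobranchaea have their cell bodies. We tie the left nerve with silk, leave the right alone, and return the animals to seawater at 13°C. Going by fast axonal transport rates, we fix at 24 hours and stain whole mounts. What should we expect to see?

Notice that our clock comes from a rapid process, which need not be the one that produces the signal. Anything slower will be recorded as nothing. Transport speed is our version of the customary oocyte incubation, and an unchanged nerve would be our unstained hippocampus. I suspect that both sides will look like the control, tempting us to dismiss a perfectly good ligation.

The analogy can't tell us what a later signal would look like. For that we have limited evidence from one peptide in the Aplysia esophageal nerve. Near 15°C, staining is unchanged after one day and inconsistent after two. At three it has faded on the side separated from the cell bodies, probably through degeneration, with no buildup opposite.

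Our slug needs its own time course. Fix groups at three days and later, say five and seven, and examine each segment for loss against the untied nerve.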